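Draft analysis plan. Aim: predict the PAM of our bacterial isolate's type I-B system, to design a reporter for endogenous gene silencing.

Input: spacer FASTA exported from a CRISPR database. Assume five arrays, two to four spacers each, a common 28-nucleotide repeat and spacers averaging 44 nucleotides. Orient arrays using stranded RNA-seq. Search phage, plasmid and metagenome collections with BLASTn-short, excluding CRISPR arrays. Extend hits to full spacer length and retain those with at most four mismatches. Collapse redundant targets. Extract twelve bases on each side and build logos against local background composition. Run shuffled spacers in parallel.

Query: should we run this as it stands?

With only ten to twenty spacers, you may get few targets, though that would give a visibly weak result. Stranded RNA-seq should settle orientation, and excluding arrays, collapsing duplicates and shuffling cover the main sources of spurious hits.

That leaves the database export, which has also decided where each repeat ends. Spacers averaging 44 nucleotides are long for type I-B, where I'd expect the middle to upper thirties. Your repeat and spacer sum to 72, which would equally fit a 36 or 37 nucleotide repeat with an ordinary spacer. With so few repeats per array, one degenerate terminal copy could make the software shorten the consensus and assign the remaining repeat bases to the spacers.

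What would eight or so stray bases do here? BLAST would still find the real protospacer, but extending to full length would add about six mismatches on average, so your filter would discard most true targets. For survivors, the flank on the affected side would start in the wrong place. If that is the 5′ side, the PAM would sit inside the supposed protospacer and never enter the logo. Shuffled spacers wouldn't reveal either problem, and the wrong boundaries would also carry into your silencing construct.

Long spacers are possible, but I think misplaced boundaries are more likely, so I wouldn't run it yet. First pull the arrays from the genome, align the oriented spacers at each end, and look for nearly invariant columns, allowing for a divergent terminal repeat. Reassign any shared bases to the repeat, then run your pipeline on the trimmed spacers. If both ends vary freely, use the export unchanged.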